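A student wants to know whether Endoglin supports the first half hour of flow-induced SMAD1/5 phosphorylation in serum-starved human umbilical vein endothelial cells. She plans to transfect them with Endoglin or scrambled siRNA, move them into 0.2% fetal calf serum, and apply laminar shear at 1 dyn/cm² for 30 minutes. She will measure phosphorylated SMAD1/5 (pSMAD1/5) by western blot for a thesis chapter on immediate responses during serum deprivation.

**1. When does a short, low-serum assay give a misleading picture of Endoglin, and is this such a case?**

It misleads when its result is taken to describe well-fed cells or sustained flow. Knockdown lowers pSMAD1/5 after 30 minutes of shear in 0.2% serum, yet in 20% serum it has no detectable early effect and markedly increases the signal at 24 hours. A general claim that cells need Endoglin therefore calls for full medium and both sampling times. This student, however, is asking about the first half hour in starved cells. Her conditions match her question, so the ordinary assay is the right one.

**2. How should she carry it out?**

She should prepare four groups, with each siRNA represented by a sheared culture and a static culture. All four should reach similar confluence and spend the same time in 0.2% serum from one lot. After 30 minutes of flow, she should promptly lyse the sheared cells and their static partners on ice with phosphatase inhibitors. She should then blot for pSMAD1/5, total SMAD1 and a loading control, and probe for Endoglin to confirm depletion. For each siRNA, the flow response is the normalized sheared signal minus the normalized static signal. Repeating the experiment with independent transfections lets her judge the difference between those responses against ordinary variation.

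**3. What should she expect, and what may she conclude?**

She should expect less pSMAD1/5 in sheared knockdown cells than in sheared controls. The static cultures tell her whether this reflects a weaker response to flow or just a lower starting level. If depletion is confirmed and the flow response is reproducibly smaller, she may conclude that Endoglin supports the acute shear response in these starved cells. That answers the question in her chapter, so she should run the 30-minute experiment in 0.2% serum as planned.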